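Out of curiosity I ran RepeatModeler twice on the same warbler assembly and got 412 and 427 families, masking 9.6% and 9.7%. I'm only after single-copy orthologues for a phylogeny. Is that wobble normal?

Yes, that's normal. RepeatModeler samples the genome at random, so each run recovers slightly different rare families and splits others differently. The masked fraction is the more meaningful number, and yours barely moved and is typical of a songbird.

Keep either library and carry on. If you're finding orthologues with BUSCO, you can run it directly on the assembly with the passeriformes or aves dataset, since it doesn't need masking. If you're predicting genes for OrthoFinder, softmask first and treat every species the same way. Save the library and the run log, which records the random seed, for your methods.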